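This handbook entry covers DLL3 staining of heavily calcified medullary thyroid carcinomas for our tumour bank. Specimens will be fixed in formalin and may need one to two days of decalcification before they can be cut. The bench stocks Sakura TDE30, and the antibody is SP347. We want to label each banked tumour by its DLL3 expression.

Trusting whatever staining survives TDE30 is customary but risky. In cell blocks, prolonged exposure weakens true signal and can create false membranous signal, the latter seen in only one line and never measured. Thyroid tissue needs its own check.

1. Use Kristensen solution, because cell blocks show no detectable loss after 24–48 hours.
2. Halve formalin-fixed negative and low-positive tissues, to reveal gain and loss respectively.
3. Decalcify one half of each for the maximum time and stain all halves, so that only treatment differs.
4. Score normally if the pairs match. Otherwise, hold membranous-only, weak and negative results and request better-preserved tissue.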